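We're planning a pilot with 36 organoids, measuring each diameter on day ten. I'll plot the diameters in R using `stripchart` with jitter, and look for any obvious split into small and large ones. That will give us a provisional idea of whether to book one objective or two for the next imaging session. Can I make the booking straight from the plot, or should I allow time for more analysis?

Judging groups by eye does depend on what the software has done to the values. A default `vioplot`, for instance, can present two groups about 2.5 SD apart as one bulge, even in a huge sample, probably because its density estimate smooths over the dip.

That kind of loss needs a density estimate, and a strip chart has none. Each organoid appears at its measured diameter, and the jitter only shifts it at right angles to the measurement axis. Any gap among your 36 values will be there on the page. Jittered points are also the appropriate display for fewer than about 50 observations, and an obvious split is all you're looking for.

There's no further analysis to schedule. Draw the chart, compare the diameters with each objective's field of view, and book that day.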